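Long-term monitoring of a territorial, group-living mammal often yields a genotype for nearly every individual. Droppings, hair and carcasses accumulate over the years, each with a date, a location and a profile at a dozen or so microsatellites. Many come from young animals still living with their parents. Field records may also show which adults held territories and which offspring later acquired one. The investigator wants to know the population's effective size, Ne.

The sibship method infers Ne from how often sampled individuals are siblings. Young animals at home inflate that frequency, so close relatives found near one another are thinned first. The critical choice is the distance over which this is done, and it should be about one home range.

Simple theory suggests that a wider distance could only raise Ne. Yet in a near-census, extending it to roughly twice territory scale can cut the estimate by a third to a half. Loss of neighbouring breeders and the effect of a smaller sample are both possible causes. The evidence is limited to wolves and may not extend to sparse samples or large marker panels, which makes the checks below essential.

Begin by dividing the records into periods of one generation. Simulate pairs of known kinship from the observed allele frequencies to set a threshold for first-degree relatives, such as 0.45. Drop one member of each qualifying pair lying within a home range, about 10-15 km for Central European wolves. Analyse the remainder by full likelihood in COLONY, specifying the species' mating system and keeping sample size of the same order as Ne.

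Next, repeat with narrower and wider distances, and with random subsamples of equal size. Report all estimates with their sample sizes, and never read differences among cutoffs as population change.

Then calculate a demographic benchmark:

Ne = (kN − 1)/(k − 1 + V/k).

Here N is the number of territorial adults, while k and V are the mean and variance, over completed lives, of offspring that establish territories. Adopt the distance that follows this benchmark across periods. Under growth, compare with each period's closing years. Pack number is a rough substitute in European wolves, but other species require calibration.

Finally, estimate Ne by linkage disequilibrium within genetic groups whose radius is at most twice local mean dispersal, because pooling structured groups biases it downward. If FST is below about 0.2, their sum should roughly match the sibship result.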